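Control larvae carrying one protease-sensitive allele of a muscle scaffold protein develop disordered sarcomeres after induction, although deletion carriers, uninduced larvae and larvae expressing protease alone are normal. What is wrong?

Probably nothing is wrong with the system, but those larvae aren't a negative control. Protein from the sensitive allele is built into their sarcomeres, so induction cuts part of a scaffold that is already bearing load. Deletion carriers assemble their muscle entirely from intact protein, so they only show that one gene copy is enough. Your other controls argue against protease toxicity or harm from the uncut insertion.

The likeliest mechanism is that the remaining intact molecules cannot hold the structure during contraction, though some structures tolerate partial loss, so check this in yours. Alternatively, the fragments may interfere by occupying binding sites or trapping partners. To separate these, reduce contraction during induction, for example by temporarily silencing motor neurons. Protection points to mechanical failure, whereas disorder after expressing the fragments in wild-type muscle points to interference. Confirm cleavage by blot, and stain for epitopes on both sides of the cut to see where the pieces go.

Next time, use induced larvae with protease but no sensitive allele as the negative control, alongside uninduced siblings and, ideally, sensitive larvae expressing inactive protease. Treat heterozygotes as a partial cleavage group and compare them with homozygotes over a time course. Relax fillets in calcium-free saline with EGTA before fixing, since uneven contraction can mimic disorder.

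If you want to know what happens when the protein is absent, use a degron or muscle-specific RNAi. If degrading just one allele's product also disorders sarcomeres, fragments are an unlikely cause.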